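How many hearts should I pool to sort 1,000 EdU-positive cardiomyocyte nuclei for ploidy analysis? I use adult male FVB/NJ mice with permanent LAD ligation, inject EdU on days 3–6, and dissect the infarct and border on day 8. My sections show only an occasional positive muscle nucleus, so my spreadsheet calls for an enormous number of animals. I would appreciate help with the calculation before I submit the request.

Fix the labeling dates before budgeting animals. Your pulses end well before cardiomyocyte DNA synthesis peaks, which probably inflates the request about tenfold or more. Switch to 200 µg intraperitoneal EdU daily on days 12–15, with dissection on day 17.

Even then, anticipate only about 0.5% positives in the border and 2% in the infarct. Hearts needed ≈ 1,000 / (0.005B + 0.02I), where B and I are the cardiomyocyte nuclei recovered per heart from those zones. These rates and dates are thinly supported, so confirm your yield in a few mice first.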